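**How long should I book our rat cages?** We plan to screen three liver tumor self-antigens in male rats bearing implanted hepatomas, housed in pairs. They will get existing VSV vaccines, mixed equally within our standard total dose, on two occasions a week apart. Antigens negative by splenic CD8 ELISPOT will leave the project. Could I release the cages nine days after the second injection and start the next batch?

**Best answer:** Your booking hides an assumption, which is that an unfamiliar response will keep the timetable of a familiar, vigorous one. Anything that builds more slowly will still be near background when you score it, and will be counted as absent.

Veterinary microbiologists meet this when growing bacteria from cattle swabs in broth. *Histophilus somni* peaks hours after total bacterial signal levels off, so harvesting when the culture seems finished understates it.

Your pacesetter is the antiviral response, for which day 9 is sensible. The possible stragglers are T cells against the self-antigens, each given at only a third of the dose. You could free the cages and lose your best candidate.

In tumor-bearing mice, such CD8 responses can rise between days 10 and 30 after the last dose, and an antigen that is invisible early at a pooled dose can be positive late. For rats this is only a suspicion, so let the first batch test it.

Book through at least day 30 after the second injection, with room to extend. Preassign day 10 and day 30 groups, each with irrelevant-antigen controls at the same total dose, and start treatment early enough for controls to reach the later date. A delayed response should show as a widening gap over those controls. Drop nothing on the early group, and reserve cages for retesting negatives singly at full dose.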